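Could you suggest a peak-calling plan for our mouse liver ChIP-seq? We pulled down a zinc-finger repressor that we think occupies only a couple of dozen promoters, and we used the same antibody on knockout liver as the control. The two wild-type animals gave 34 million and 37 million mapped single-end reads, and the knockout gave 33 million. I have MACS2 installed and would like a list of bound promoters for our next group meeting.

Use all your reads in a standard MACS2 run.

With so few expected sites, I first checked your read counts. When a ChIP is roughly ten or more times deeper than its control, MACS2's internal scaling can lose real peaks. The remedy then is to call random ChIP subsets near the control's depth and check completeness with relaxed calls filtered by irreproducible discovery rate. Your libraries, at 34 and 37 million against 33 million, are already matched, so subsampling would only risk sensitivity.

1. Run strand cross-correlation to check fragment length and enrichment.
2. For each animal, run `macs2 callpeak -t wt1.bam -c ko.bam -g mm -q 0.05 -n wt1`, changing the names as needed.
3. Keep the peaks supported by both animals and assign them to promoters.
4. View each one beside the knockout track.

Don't be alarmed if under 1% of reads fall in peaks, because a few dozen sites collect very few reads. Relative strand correlation is a better guide to quality for a factor like yours.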